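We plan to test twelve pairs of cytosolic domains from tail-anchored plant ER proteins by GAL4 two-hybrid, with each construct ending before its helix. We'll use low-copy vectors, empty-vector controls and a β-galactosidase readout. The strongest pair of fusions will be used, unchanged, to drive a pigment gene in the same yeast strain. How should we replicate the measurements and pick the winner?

Your constructs are pieces of larger proteins, and pieces can bind poorly once deprived of the surroundings that support them. Purified gephyrin trimers, for instance, fail to hold their partner collybistin on a sizing column until brain lipids are supplied. Among tail-anchored ER proteins, a pair that signals when intact can go silent without an anchor, perhaps because a contact or the right positioning is lost. That may well happen to some of your twelve.

It would mislead you only if you were asking about the natural proteins. You will use these very fusions in this very strain, so a pair that needs anchors is correctly rejected.

Go ahead with the fragments. Assay four independent transformants per pair on each of three days, normalise to cell density, and choose the pair with consistently highest activity above its empty-vector controls.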